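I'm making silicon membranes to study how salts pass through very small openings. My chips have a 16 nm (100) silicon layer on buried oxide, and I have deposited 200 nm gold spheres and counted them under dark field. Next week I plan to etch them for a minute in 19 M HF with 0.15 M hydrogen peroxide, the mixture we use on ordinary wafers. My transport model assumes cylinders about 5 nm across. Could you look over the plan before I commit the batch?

Cut the peroxide to about 20 mM and keep the HF where it is. An HF-rich mixture drills straight into a wafer, but your gold has only 16 nm to go before it meets oxide. With 0.15 M peroxide, particles this large can then travel sideways, probably because plenty of oxidant remains. They leave slits under 10 nm wide and up to micrometers long, which your cylinder model would misread.

1. Freshly combine water, 49% HF and 30% H2O2 at 160:320:1 by volume.
2. Cover any exposed backside oxide and etch one spare chip for about 60 seconds under a 10–20 µL drop. Use full HF precautions, since a small skin splash can be fatal.
3. Search SEM fields several micrometers wide for slits. If you find any, halve the peroxide at the same HF and try again.
4. Look for circular oxide undercuts, typically 200–300 nm across, then size the pores by TEM. Expect 4–5 nm.

The evidence for this peroxide level is qualitative and narrow, so let the spare chip decide.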